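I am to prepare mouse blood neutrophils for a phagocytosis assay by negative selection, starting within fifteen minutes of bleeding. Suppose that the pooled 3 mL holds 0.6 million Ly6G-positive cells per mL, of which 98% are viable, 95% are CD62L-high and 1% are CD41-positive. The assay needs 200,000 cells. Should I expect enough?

Neutrophils deteriorate on standing, but fifteen minutes is too brief for that to worry me.

I will be discarding a fraction, though, and that gets costly when a sizeable class of the target sorts differently from the rest. Short DNA strands are lost that way when they fail to bind cleanup beads. The corresponding class in mouse blood is platelet-coated neutrophils, which probably leave with the unwanted cells. Where they abound, depleting the donors' platelets can improve yield.

CD41 marks platelets, however, and only 1% of my neutrophils carry it. Losing every one would cost 18,000 cells out of 1.8 million, so depletion has almost nothing to rescue. I need an overall recovery of only about 11%, and I expect to have enough. I'll bleed untreated donors, run the kit as written, and count the cells for plating.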